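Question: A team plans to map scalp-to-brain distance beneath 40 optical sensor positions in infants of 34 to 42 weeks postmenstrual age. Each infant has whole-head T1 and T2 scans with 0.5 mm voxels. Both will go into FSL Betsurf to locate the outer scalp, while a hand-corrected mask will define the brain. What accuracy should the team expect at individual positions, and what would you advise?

Model answer: The plan lets two measurements jointly decide the position of one boundary, without asking whether each shows it well. An additional input is not automatically harmless. If it carries an indistinct version of the edge, it may shift an estimate that the clearer input would have got right.

In newborns the scalp is less distinct on T2, which is probably why including it makes Betsurf worse. Relative to T1 alone, expect the mean error to nearly double and the 95th percentile to rise to roughly 2 mm, although these sizes rest on limited evidence. The mean can still be below one voxel. Most positions will therefore look fine, while a few distances will be too long or too short, and could be mistaken for regional anatomy.

The team should leave T2 out of scalp extraction and begin with automatic T1 thresholding, which matches T1-only Betsurf on average and has much smaller worst errors. They should fill the head mask in all three planes and extract a boundary one voxel thick. They should then compare it, and T1-only Betsurf, with manual tracings of about three infants at each of four ages. Where the means are similar, they should take the method with the lower 95th percentile and maximum.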